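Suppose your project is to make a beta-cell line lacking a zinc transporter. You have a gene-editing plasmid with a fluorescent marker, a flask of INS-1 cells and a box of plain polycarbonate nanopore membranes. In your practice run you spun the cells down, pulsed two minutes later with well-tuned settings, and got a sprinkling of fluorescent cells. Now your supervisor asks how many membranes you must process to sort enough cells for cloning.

You could divide the cells you need by the yield per membrane, but you would be scaling up a step that has almost failed. Ask first what those cells landed on.

The centrifuge gets a cell to the surface. To concentrate the field across its membrane, though, the cell needs to seal around the pores, and you have given it two minutes. On plain polycarbonate, these cells tend to stick to one another. On alumina they spread individually, and far more of them take up plasmid. We think early adhesion is the link, although that is inferred from watching cells over hours. Don't expect PVP to help, and don't assume fibronectin will just because it works in longer culture.

So deposit about 12 nm of alumina by atomic layer deposition at 90 °C. Repeat your practice run on old and new membranes, keeping the two-minute wait, and measure labelled plasmid right away. Then count the living, expressing cells recovered per coated membrane at 48 hours. Divide your target by that number, and you can answer your supervisor.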